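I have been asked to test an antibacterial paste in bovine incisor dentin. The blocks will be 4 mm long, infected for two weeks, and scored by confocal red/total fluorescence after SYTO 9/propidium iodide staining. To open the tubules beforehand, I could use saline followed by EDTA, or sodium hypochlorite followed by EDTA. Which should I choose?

The stain will meet far more support than sample, and one preparation attacks that support harder. A large surface can collect a dilute reagent through many weak contacts, and whatever it keeps gets measured. Some membranes meant to catch only protein-linked RNA keep free RNA too, for unknown reasons, and inflate the signal.

My support is dentin. If it keeps the red dye, I will credit the paste with deaths that never happened. In human roots, hypochlorite, especially with EDTA, can make bacteria-free dentin stain red, fading with depth just as killing would. The eroded matrix probably holds dye. That evidence is thin, and for bovine teeth I have only a suspicion.

Still, I will take the saline route and exclude hypochlorite throughout. I will pilot the shortest exposure to sonically activated 17% EDTA that opens the tubules, then rinse with ultrapure water. Uninfected blocks will go through the entire procedure, paste included, and be imaged at matching depths and settings. They should show almost no apparent killing.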